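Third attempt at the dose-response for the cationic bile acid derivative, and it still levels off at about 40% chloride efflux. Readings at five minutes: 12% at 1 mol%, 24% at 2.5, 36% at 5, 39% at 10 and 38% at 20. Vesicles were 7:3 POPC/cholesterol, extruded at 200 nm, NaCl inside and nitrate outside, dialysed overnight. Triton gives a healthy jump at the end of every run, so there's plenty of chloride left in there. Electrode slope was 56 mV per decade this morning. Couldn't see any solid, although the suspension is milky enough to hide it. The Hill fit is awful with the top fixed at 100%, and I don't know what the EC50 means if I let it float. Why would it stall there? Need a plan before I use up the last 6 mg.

The compound is probably aggregating or precipitating above about 5 mol%, capping how much reaches the membrane. These checks should need under 1 mg:

1. Look at your existing traces. If they are still climbing at five minutes, 40% reflects a limited rate. Check the top dose in lipid-free buffer for cloudiness or scattering, then try a more dilute stock added in portions with fast stirring.
2. If the traces flatten, the cation may be stuck in the first vesicles it meets. Premix it with the lipid and use a lucigenin chloride-pulse assay.
3. Try 5 mol% in pure POPC, since cholesterol can hinder uptake and transport.

If the plateau persists, let the top float and report an apparent EC50 (roughly 1.8 mol%) alongside the 40% maximum. Compare compounds using low-loading initial rates.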